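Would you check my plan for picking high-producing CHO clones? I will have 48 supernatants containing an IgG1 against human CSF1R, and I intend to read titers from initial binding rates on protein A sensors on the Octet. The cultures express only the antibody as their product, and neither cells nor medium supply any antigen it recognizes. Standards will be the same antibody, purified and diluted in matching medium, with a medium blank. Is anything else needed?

Your plan is sound. Protein A readings can mislead when a captured antibody binds its antigen, because some antibodies then leave the sensor faster than a buffer reference indicates. That requires an antibody–antigen complex. Your samples and standards contain no target, so no such complex can form, and the binding rate can be read as concentration in the usual way.

Clarify the supernatants and dilute them into the range of your standards, keeping the proportion of medium the same in every well. Use the same temperature, shaking speed and read time throughout. Run the standards and blank in duplicate, and if you regenerate the sensors, reread a middle standard near the end to check that their response is holding steady.

Subtract the medium blank, plot initial binding rate against standard concentration, and interpolate each sample, multiplying by its dilution factor. Dilute and reread anything above the top standard.

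This job calls for no extra antigen controls or change of sensor. Run the plate as planned and choose your clones from those titers.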